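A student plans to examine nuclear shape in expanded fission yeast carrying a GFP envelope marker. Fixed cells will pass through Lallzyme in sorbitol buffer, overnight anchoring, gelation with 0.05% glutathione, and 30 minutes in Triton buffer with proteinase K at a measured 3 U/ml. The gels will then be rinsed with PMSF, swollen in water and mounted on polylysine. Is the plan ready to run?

An inhibitor appears in a procedure whose digestion is barely sufficient. That can be troublesome, because inhibitors also silence unadvertised activities on which a mild treatment depends. Lallzyme's contaminating protease probably does some of the homogenizing here, and PMSF present during wall removal leaves cells small or distorted at this proteinase K dose. Misshapen nuclei could then be taken for biology.

However, an inhibitor can prevent only cleavage that has yet to happen. This rinse comes after both enzymes have had their full incubations, and it cannot rejoin cut proteins. The GFP is also already protected in ways that leave proteolysis available, since no detergent precedes wall digestion and glutathione scavenges radicals as the gel sets. The student should run the plan as written.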